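Dear student,

A hasty reader, seeing no change in a purified protein complex, would conclude that the kinase Akt leaves it alone. But Akt binds only a sliver of those complexes, and the untouched remainder drowns a large change. Capturing Akt with its passengers reveals it. Totals can be quiet while their parts are busy.

Now to your proposal.

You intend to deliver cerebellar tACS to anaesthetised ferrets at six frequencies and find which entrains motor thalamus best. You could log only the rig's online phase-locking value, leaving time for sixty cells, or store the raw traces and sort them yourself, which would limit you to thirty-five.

The first option keeps a total and discards its ingredients. Should those disagree, the total will be too small, however many cells you collect. The online value is your bulk purification, and spikes at different phases are your pools of complexes. Here the pools may even oppose each other, so that your best frequency looks like your worst.

In rats, cerebellar tACS often locks thalamic spikes to two phases roughly 180° apart, especially where it is most effective, and the usual value can approach zero. Folding of the cerebellum is probably responsible, so I suspect the same in ferrets, though you must check.

Store the traces, and plot phase histograms for each cell at all six frequencies. You needn't isolate a pool as the biochemist does, because doubling every phase makes opposite peaks coincide. Compute locking both ways, plot both curves, and let the larger value decide whether a cell responds.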